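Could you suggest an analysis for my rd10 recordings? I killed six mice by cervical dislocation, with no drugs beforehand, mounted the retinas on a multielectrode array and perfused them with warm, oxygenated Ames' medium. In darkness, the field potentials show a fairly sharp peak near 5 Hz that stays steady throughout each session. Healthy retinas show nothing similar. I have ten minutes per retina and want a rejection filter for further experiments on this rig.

Your peak can be used as measured. A slow, sharp rhythm calls for caution when it comes from an anaesthetised animal. In rd1, urethane gives a peak at 7-8 Hz and about 1 Hz wide, whereas ketamine/xylazine gives one about 5 Hz wide at 10-15 Hz, in keeping with isolated tissue. Your mice received no drugs and the retinas sit in plain medium, so that distortion cannot apply. A rhythm near 5 Hz is also ordinary for rd10.

Go ahead with the standard analysis. Band-pass the field potentials at 1-45 Hz, cut them into five-second epochs, discard artefacts and average the spectra for each retina. Fit log power with an aperiodic background plus Gaussian peaks. The main Gaussian's mean is the centre, and 2.355 times its standard deviation is the full width at half maximum.

Set the filter at the median centre across mice. Start from the median width and enlarge it to cover the spread of centres. Keep bath temperature and perfusion the same in later experiments, and confirm that the filtered spectra have lost the peak.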